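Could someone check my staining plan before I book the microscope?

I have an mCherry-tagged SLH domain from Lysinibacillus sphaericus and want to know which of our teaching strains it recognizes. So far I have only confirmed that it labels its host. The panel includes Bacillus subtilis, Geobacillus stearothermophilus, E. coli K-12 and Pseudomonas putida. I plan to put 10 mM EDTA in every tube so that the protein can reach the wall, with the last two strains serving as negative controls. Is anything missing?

Best answer: Adding EDTA throughout is the usual way to even out access, but it can strip away the very material your protein recognizes. It releases lipopolysaccharide and disrupts S-layers, so a real binder can look blank. Your Gram-negatives aren't safe negative controls either. Although known SLH ligands are mostly polysaccharides attached to peptidoglycan, an SLH domain can label intact E. coli.

1. Harvest each strain in exponential phase, wash it, and divide it between two tubes. One tube never sees EDTA. This is the change that matters most, so include the strains you expect to be negative.
2. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to the second tube only. Incubate for one hour at 37°C and wash twice.
3. Run mCherry alone and a binding-site mutant in parallel. Changing the conserved binding-motif arginine to alanine is a sensible choice, but first confirm that it abolishes host labeling, since some nearby substitutions leave binding intact.
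4. Take fluorescence and phase-contrast images at matched settings. Count only intact cells, because debris can pick up probe.
5. Read the tubes as pairs, letting untreated cells define native binding. Signal only without EDTA means an EDTA-sensitive binder, which counts toward the range. Signal in both fits an anchored ligand, though it could be a different ligand in each. Extra signal with EDTA suggests masked or occupied sites. Two dark tubes mean no detectable binding to that strain.
6. Where EDTA erases the signal, pretreat fresh cells with it, wash, restore divalent cations and then stain. Recovery points toward a cation requirement, while continued darkness points toward ligand loss.

This advice rests on limited, qualitative imaging, and the surface ligands haven't been identified. Your own pairs will tell you which strains are affected.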